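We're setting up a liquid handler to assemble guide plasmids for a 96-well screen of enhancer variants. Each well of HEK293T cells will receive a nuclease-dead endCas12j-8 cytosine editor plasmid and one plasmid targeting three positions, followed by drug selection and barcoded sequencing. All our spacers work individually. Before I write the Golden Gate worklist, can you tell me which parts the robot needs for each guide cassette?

It needs a U6 backbone and three units, each consisting of a direct repeat followed by a spacer.

You might expect to stock tRNA or ribozyme linkers too, since purified Cas12j relies on RuvC to separate its guides and your editor is RuvC-dead. That expectation doesn't hold for editing in transfected HEK293T cells, where endCas12j-8 editors reach three targets with only repeats separating the spacers. Linkers would complicate every assembly on the plate before you had a reason to use them.

Set up the work as follows.

1. Join the three units directly behind the single promoter.
2. Include control wells in which the corresponding three single-guide plasmids are mixed. Match the amounts of editor and total guide DNA to the array wells.
3. Compare each target base. A consistent shortfall in the array wells means that format is losing efficiency at that position.

Should you want the arrangement known to roughly equal separate guides, put one HDV ribozyme in the backbone, just after the array. Either way, write the worklist without linker parts.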